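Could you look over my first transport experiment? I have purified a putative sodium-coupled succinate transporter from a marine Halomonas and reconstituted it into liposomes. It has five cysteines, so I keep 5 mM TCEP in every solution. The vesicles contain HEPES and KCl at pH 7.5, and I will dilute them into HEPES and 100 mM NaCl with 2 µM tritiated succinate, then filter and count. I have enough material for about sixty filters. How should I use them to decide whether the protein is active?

Change the reductant first. With 5 mM TCEP, you could see near-background uptake from perfectly active protein. TCEP looks too bulky for a succinate site, but it has three carboxylates on flexible arms. Two may be enough to bind while the rest points into solvent. At your 2,500-fold excess over substrate, treat it as an inhibitor until tested.

1. List every component with two or more acidic groups, including anything carried over from purification.
2. Exchange the vesicles into buffer without reductant, using freeze-thaw and extrusion to replace their contents. If the cysteines need protection, start with 5 mM β-mercaptoethanol or at most 0.5 mM TCEP.
3. Run a short time course beside protein-free liposomes to find the linear range.
4. Measure initial rates at 0, 0.5, 1.5 and 5 mM TCEP, with protein-free controls. TCEP hydrochloride is acidic, so neutralise it and match final pH, sodium and potassium. Titrate other suspects likewise, and adopt concentrations that leave the rate unchanged.
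5. Test 5 mM β-mercaptoethanol alongside. If only TCEP inhibits, reduction is an unlikely cause. An active cysteine-free variant, if available, gives another check.
6. See whether extra succinate restores uptake before calling any inhibition competitive.

If TCEP inhibits and you have spare purified protein, check binding by thermal shift. Use about 10 mM neutralised TCEP in 50 mM sodium, with succinate as a positive control. TCEP raises the background of CPM dye, so include protein-free blanks and try 8 µg protein per 50 µl. Repeat with a folded binding-site mutant, where a much smaller shift would implicate the substrate site. These shifts do not measure affinity.

The evidence for this inhibition is narrow and the binding mode is unknown, so let your own titration set the limit. Judge activity from the samples without TCEP.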